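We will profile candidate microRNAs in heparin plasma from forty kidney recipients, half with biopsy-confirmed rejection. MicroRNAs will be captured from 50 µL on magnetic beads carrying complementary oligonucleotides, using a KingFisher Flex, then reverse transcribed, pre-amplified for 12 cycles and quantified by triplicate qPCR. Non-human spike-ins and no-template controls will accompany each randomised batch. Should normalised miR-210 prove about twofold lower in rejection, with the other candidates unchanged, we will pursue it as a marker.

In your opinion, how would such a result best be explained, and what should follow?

If this result later proved false, the first suspect would be heparin, which inhibits reverse transcription and PCR and survives many ordinary RNA extractions. Your capture method helps considerably, because the microRNAs are held by base pairing while heparin is washed away. To create your result, any residue would have to be greater in the rejection samples and cost miR-210 about one cycle while sparing the other candidates and the spike-ins. Assays do differ in their susceptibility, but that combination is unlikely when both groups use the same tubes and batches are randomised. Comparable raw spike-in Cq values and proportional dilution of a few eluates would settle it.

The step your controls cannot see is what happens before the spike-ins go in. Red cells contain miR-210, so more haemolysis in the comparison group could make rejection look low. That would require a systematic difference in collection or handling, and it would probably move other blood-cell microRNAs too. An isolated change makes it less likely, and absorbance at 414 nm or the miR-451a to miR-23a ratio offers a cheap check. Likewise, a shifted normaliser should move all your candidates together.

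The remaining question is whether the fall reflects rejection itself or something accompanying it, such as poor graft function or steroid treatment. That is plausible enough to examine in the clinical records, but it concerns the marker's specificity and would not make the measured difference false.

I would read the result as a real, roughly twofold reduction in circulating miR-210 associated with rejection, and pursue it as planned. Fix the assay and normalisation, then test an independent cohort sampled before biopsy and anti-rejection treatment, including recipients with other causes of graft dysfunction. The useful test is whether miR-210 adds discrimination beyond creatinine and the usual clinical information.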